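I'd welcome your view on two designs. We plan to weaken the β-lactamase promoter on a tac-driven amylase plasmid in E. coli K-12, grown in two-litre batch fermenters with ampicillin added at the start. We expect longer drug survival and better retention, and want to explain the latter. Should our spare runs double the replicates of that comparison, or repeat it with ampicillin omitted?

Consider how many things your one modification changes. If it opens two paths to the same result, repeating the comparison confirms the result while leaving the path unknown, and the explanation you started with wins by default.

A weaker promoter should preserve ampicillin, but it also cuts the cost of carrying the plasmid. You might attribute that saving to selection and conclude that the improvement depends on a drug it doesn't need. With reduced β-lactamase translation in induced T7 cultures, the retention benefit can be just as large without antibiotic. Burden is the probable reason, though not an established one. Promoter weakening plausibly acts similarly, but is untested.

Spend the runs on omitting ampicillin, since you cannot credit selection without that control. Include both plasmids, and draw uninduced companion cultures from each vessel. Plate at induction, every few hours and overnight, because late samples alone may show both overrun. Calculate selective over plain-agar counts at a dose that kills the host and spares both carriers. Similar gains in the two media would rule out longer selection as the explanation, while a reduced gain without drug would support its involvement.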